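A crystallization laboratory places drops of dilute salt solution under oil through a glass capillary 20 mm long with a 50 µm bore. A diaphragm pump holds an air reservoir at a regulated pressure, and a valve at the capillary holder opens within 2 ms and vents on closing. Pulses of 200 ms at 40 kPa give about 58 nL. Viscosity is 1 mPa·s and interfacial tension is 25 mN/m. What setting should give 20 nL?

Each drop's volume is the flow integrated over the pulse, so begin with the pressure history. When a pulse starts a pump motor from rest, pressure may still be climbing as the pulse ends. Steady-flow estimates then run high, and brief pulses at maximum drive tend to give the smallest repeatable drops. Here the reservoir is already pressurized and the valve opens in 1% of the pulse, so the ordinary steady-flow derivation applies.

For bore radius r, length L and viscosity η, the hydraulic resistance is

K = 8ηL/(πr⁴) ≈ 1.3 × 10¹⁴ Pa·s/m³.

Interfacial tension γ opposes flow with at most Pc = 2γ/r = 2 kPa. Treating this small correction as constant over a pulse of duration t gives

V ≈ (P − Pc)t/K.

At 40 kPa, this predicts 58 nL, matching the present drops. Rearranging for 20 nL gives

P ≈ Pc + KV/t = 2 kPa + 13 kPa = 15 kPa.

Lower the regulator to 15 kPa and keep 200 ms. Check several drops, which should be about 337 µm across according to V = πd³/6.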